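What is supposedly switched off may still be active enough to count. I've been reading about GAL80, a repressor used to remove labelling from unwanted fly neurons. Some stay labelled, probably because repressor and activator levels differ between cells, and their fibres get assigned to the target. The general mistake is crediting whatever remains to something else before confirming the silencing.

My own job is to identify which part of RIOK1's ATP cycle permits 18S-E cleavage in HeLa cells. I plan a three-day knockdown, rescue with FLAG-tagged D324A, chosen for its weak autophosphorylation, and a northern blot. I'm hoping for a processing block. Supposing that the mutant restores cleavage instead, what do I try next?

D324A is my GAL80, and continued cleavage is my leftover fibre. I'd be tempted to assign it to scaffolding, although one surviving catalytic event per particle might account for it.

Unlike patchy repression, this leftover seems to be half a cycle. On matured 40S subunits, D324A appears to contain ADP and a phospho-aspartate, implying that ATP was split and the products never left. So rescue won't eliminate catalysis, and following up with an ordinary ATPase assay could simply repeat the error.

I'll deplete RPS26 to collect uncleaved particles, then score the mature fraction for both proteins after an hour with buffer, ATP or non-hydrolysable AMP-PNP at 1 mmol/L. Stimulation by the analogue would favour binding. Separately, I'll measure retained RIOK1 against a core ribosomal protein to look for failed release.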